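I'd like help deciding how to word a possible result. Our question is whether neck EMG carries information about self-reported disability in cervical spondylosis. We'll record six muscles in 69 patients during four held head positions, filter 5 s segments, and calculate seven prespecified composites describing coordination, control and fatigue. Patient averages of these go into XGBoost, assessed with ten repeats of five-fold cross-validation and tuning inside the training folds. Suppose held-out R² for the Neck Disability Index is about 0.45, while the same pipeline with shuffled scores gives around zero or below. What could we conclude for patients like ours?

Let's walk from skin to score. Skin preparation, gel and electrodes affect contact, while underlying fat smooths the signal. Could we be predicting body build instead? It would have to track disability very strongly to explain 45% of the variance, which is unlikely, and haphazard contact differences would mostly weaken prediction.

Holding a position can also provoke pain and guarding. That may contribute substantially, but it is real muscle activity, so it only limits what we say about cause. Filtering and taking 5 s segments discard some information, especially about slow fatigue, but applied uniformly they cannot manufacture a link to questionnaire scores.

Could the analysis leak the answer? Averaging gives us one row per patient, so nobody straddles training and test folds. Our composites are prespecified, tuning stays inside training folds, and shuffled scores behave as they should.

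We could therefore write: “In patients with cervical spondylosis like those studied, prespecified neck EMG features carried information about self-reported disability, explaining about 45% of the variance in held-out Neck Disability Index scores under repeated internal cross-validation, compared with approximately none after shuffling.” We would add that causal direction and performance in other clinics remain untested.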